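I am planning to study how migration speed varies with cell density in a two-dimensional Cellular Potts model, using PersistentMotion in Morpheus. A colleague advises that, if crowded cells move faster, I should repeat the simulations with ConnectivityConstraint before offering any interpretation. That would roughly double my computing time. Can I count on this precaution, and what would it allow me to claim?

Yes, you can count on it to show whether your speed-up depends on that setting, and it is worth the computing time. In the setup you describe, speed increases with density when the constraint is off and decreases when it is on. A single unconstrained series would hide that dependence, so schedule both now.

A reversal will not by itself identify the cause. Unconstrained cells probably fragment and pass through one another, but rejected moves might also jam constrained ones. Nor does the constraint make PersistentMotion reproduce cells such as HCC38, which grow both faster and more persistent when crowded.

Use every density from the original series, and make the constraint the sole difference between the two sets. Check that cells with no neighbours still migrate. Leave out equilibration and measure speed over the same interval in both sets, for example 50 Monte Carlo steps. Where the speed-up persists, keep it and look for its mechanism. Where it is lost, present both curves and state that it depends on the connectivity setting.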